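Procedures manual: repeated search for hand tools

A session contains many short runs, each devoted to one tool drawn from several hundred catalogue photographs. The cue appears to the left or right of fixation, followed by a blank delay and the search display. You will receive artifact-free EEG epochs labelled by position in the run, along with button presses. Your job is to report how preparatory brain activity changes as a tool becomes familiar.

1. Apply an averaged-mastoid reference and a 200 ms pre-cue baseline, and combine left and right targets. The sign of a wave depends on its reference.

2. Decide what occupies 475–700 ms before running statistics. Merge all run positions, draw the scalp map, and view Fz, Cz and Pz individually. Reserve "late positive component" for a centroparietal positivity. With photographs, expect a frontocentral negative slow wave. This step matters most, because that wave's decay lifts the voltage, and the wrong name turns this into apparent extra effort while performance improves.

3. Record everyone's signed Cz mean in that window at each position. Positive peaks cannot capture a sustained negativity.

4. Measure the N2 (Cz, 200–250 ms) and N400 (350–450 ms, sites from the merged map) independently. A late effect resembling the N400 in distribution and repetition pattern could be residual familiarity.

5. Run a Greenhouse–Geisser-corrected ANOVA, leaving positions one and two unpooled so an early change stays visible. Subtract the first position from the later average. A positive result means the negativity diminished.

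6. Compare any memory conclusion with behaviour and contralateral delay activity, because evidence for what this slow wave measures is still sparse.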